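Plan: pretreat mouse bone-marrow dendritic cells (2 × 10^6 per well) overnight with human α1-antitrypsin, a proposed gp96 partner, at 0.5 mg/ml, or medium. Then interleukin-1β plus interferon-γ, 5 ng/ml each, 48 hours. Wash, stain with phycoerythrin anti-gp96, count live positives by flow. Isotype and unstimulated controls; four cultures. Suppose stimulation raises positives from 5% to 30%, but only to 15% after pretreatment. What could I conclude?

Your gp96 starts in the endoplasmic reticulum, where most of it stays. A small share reaches the surface, and from there it can be internalised or released. Washing discards the released protein, and staining intact cells misses the internal pool. Your number therefore describes surface display at 48 hours, which could fall through reduced export or faster removal without any change in synthesis. Dying cells can also supply gp96 that binds to live neighbours, so keep the viability figures alongside it.

Next, the antibody has to reach its epitope. Antitrypsin at 0.5 mg/ml is about 10 μM, and if it binds gp96 it could conceal some. To explain a halving of positives, however, it would have to obstruct this particular epitope and stay bound through washing and staining. That is possible, especially if it remains during stimulation, but being a proposed partner establishes neither condition, so it is the less likely explanation. You can check by adding it to stimulated cells for 30 minutes on ice, then washing and staining as usual.

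Finally, the cells have to reach the live gate. Adherent or dead cells left behind could skew the percentage, but going from 30% to 15% by selection alone requires losing nearly 60% of the positives while sparing the negatives. That should show as roughly 18% lower live recovery or more, and I would not expect such selective loss with identical harvesting.

You could conclude that antitrypsin pretreatment blunts the cytokine-induced rise in detectable surface gp96 on live cells. It halves the positive fraction and cuts the increase from 25 to 10 percentage points, or 60%, assuming an unchanged baseline. Reduced surface display is the likeliest reading. The result would not establish direct binding, lower total gp96 or reduced release, which need binding, lysate and supernatant measurements respectively.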